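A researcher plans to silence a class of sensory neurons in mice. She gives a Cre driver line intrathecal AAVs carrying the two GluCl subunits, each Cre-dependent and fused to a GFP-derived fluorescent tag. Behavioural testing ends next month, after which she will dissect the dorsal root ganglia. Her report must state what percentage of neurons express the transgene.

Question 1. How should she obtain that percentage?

Answer. She should detect the tags' mRNA with an amplified in situ assay such as RNAscope. Each neuron may hold so little tagged channel that even immunostaining cannot separate it from its negative neighbours, probably giving too low a percentage. Support for this is only qualitative, so she can test it by applying both methods to adjacent sections.

Question 2. How does she decide which neurons count?

Answer. She hybridises fixed, RNase-free cryosections with an eGFP probe that matches her tags, and costains for a neuronal marker. Parallel sections receive a positive-control probe to verify RNA quality and a negative-control probe to define background. With imaging settings unchanged, a neuron counts if its intensity lies more than two standard deviations above the negative-probe mean. She scores about 300 or more per mouse and reports the percentage containing mRNA for either subunit.

Question 3. Which animals reveal whether expression requires Cre?

Answer. She needs Cre-negative mice given the same viruses and scored identically. Uninjected mice contain no vector, so they cannot show leak.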